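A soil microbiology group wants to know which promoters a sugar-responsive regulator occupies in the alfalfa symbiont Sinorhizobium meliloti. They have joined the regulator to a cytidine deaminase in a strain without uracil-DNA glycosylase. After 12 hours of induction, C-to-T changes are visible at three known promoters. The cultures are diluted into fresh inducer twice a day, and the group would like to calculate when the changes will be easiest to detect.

Let f be the edited fraction at one base. If unedited copies convert at rate k and edits are inherited, df/dt = k(1 − f), so f = 1 − exp(−kt). This recommends waiting, but assumes that all cells grow equally fast.

Now give carriers a fractional growth deficit s. While other cells double g times, carriers double (1 − s)g times, so their odds are multiplied by 2^(−sg). At r doublings per hour, the two processes combine:

df/dt = (1 − f)(k − s·r·f·ln 2).

The deficit reflects every edit in a carrier's genome, so it can grow as induction continues, even for a harmless site. Once s·r·f·ln 2 exceeds k, editing falls. Many promoters can therefore decline together while the enzyme still works.

Selection is the probable, unproven explanation for such declines, and s is unknown, so measure the peak. Sample at 12, 24, 36 and 48 hours, freeze pellets, and score each known promoter's most edited base. Sequence genomes from the best time. Without that pilot, choose 24 hours, recognizing that Sinorhizobium may peak at another time.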